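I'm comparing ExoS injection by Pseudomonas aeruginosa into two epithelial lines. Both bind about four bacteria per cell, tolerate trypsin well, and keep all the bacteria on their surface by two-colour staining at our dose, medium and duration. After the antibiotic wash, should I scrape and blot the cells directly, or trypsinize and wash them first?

Most people would worry about unequal attachment, but your lines match there. The subtler question is whether a signal defined by what survives cleanup has more than one origin, since any extra contributor makes the named one look larger.

In this assay, that contributor would be bacteria inside the cells. Trypsin spares their effector, so a line that engulfs more can seem to be injected more, even with equal binding. But this needs internalization, and your lines have none under the conditions you will use.

Take the second route, which is the standard one. Scraping would retain effector stuck to the outside of the cells. Wash with antibiotic, trypsinize both lines identically, stop the digestion and wash again. Then blot equal amounts of protein, and read a reproducible difference in protected ExoS as a difference in injection.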